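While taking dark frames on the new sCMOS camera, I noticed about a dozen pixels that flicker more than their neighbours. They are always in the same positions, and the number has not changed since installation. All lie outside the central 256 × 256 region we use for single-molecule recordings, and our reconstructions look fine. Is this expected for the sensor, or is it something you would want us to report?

Yes, that's expected, and there's no need to report it. Each sCMOS pixel has its own amplifier, and a few have tiny defects that make their output jump between levels, known as random telegraph noise. A dozen on a whole sensor is a very small number, and fixed positions with a stable count are just what a healthy camera shows. Since yours are outside the recording region, they can't affect your reconstructions, so carry on as you are.

It's worth saving a baseline of a few thousand dark frames at your usual exposure and readout mode, once the camera has cooled. Keep the per-pixel mean and variance maps, and note the temperature and whether automatic defect correction was on. You can then repeat this every six months or so for comparison.

I'd only contact the facility or supplier if you see one of these changes:

- The number of noisy pixels climbs steadily under the same settings.
- Whole rows, columns or clusters start misbehaving.
- The overall dark signal rises, or the camera can't hold its temperature.

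If you later enlarge the region, a flickering pixel could appear as an unusually sharp, stationary spot in a reconstruction. Masking it, or using sCMOS-aware fitting with offset, variance and gain maps, takes care of that.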